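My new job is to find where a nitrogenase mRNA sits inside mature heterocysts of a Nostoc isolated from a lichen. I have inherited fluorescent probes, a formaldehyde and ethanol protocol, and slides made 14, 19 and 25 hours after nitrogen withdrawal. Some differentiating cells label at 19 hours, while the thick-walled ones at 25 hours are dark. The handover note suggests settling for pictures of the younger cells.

Younger cells would not answer the question, and this series ends just where I would least trust a negative. In Anabaena given extended ethanol treatment, heterocysts can be unreadable at about a day and readable again at about two. The likely reason is an envelope that seals when new and leaks with age. That is an inference, and my Nostoc may behave differently, so I need to look.

I will repeat the early harvests and add 32, 40, 48 and 60 hours. After fixation, each gets 70% ethanol for one hour at room temperature, 3–5 hours at 4°C and a final hour at room temperature. A parallel ribosomal RNA hybridization will tell me when probes get in.

If bright cells reappear, I must not dismiss them as a second round of proheterocysts. I will stage them with the probe channel hidden, counting those with weak pigment and a thick envelope as mature. Those are the cells to map. I will also record what fraction of mature cells label, since my pictures may represent only an aging subset.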